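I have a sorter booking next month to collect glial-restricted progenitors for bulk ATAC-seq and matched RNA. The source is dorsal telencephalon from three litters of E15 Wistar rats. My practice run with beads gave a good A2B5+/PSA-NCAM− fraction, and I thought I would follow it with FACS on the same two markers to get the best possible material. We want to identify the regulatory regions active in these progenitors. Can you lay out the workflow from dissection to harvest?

Replace the FACS session with a week of selective growth. Expect only a fifth or so of your bead fraction to be progenitors. The remainder are postmitotic neurons that are also A2B5+/PSA-NCAM−, so the sorter would report high purity while delivering mostly neuronal chromatin. What separates them is that neurons adhere less firmly and fare badly in progenitor medium.

1. Dissociate each litter separately, remove PSA-NCAM+ cells, and capture A2B5+ cells.
2. Immunostain a sample for βIII-tubulin. Multiply your cell count by the unstained fraction to estimate usable yield. The expected proportion rests on little evidence, so do measure it.
3. Seed fibronectin/laminin dishes in serum-free DMEM/F12 with N2-type supplements and 10 ng/mL bFGF, and incubate at 37°C.
4. Passage twice over roughly seven days, always discarding unattached cells. This does the purifying. Keep serum out to avoid astrocytes, and never swap bFGF for PDGF-AA, which spares neurons and loses progenitors.
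5. Repeat the stain on a sister dish. No positives in 300 cells means under about 1% neurons, with 95% confidence. Consider a further passage if some remain.
6. Confirm that A2B5, nestin and Sox2 are present, and that Olig2, PDGFRα, NG2, O4, CD44 and GFAP are absent.
7. Run three six-day differentiations, because stem cells could pass that panel. Look for GalC+ oligodendrocytes in 1 ng/mL PDGF-AA with T3 and T4 (45–50 nM each), and GFAP+ astrocytes in 2% fetal bovine serum. In 10 ng/mL NT-3 with 100 nM retinoic acid, your cells should make no neurons, while unsorted cells should make some.
8. Rinse and harvest the undifferentiated dishes at the end of selection, matching days and passages across litters.

Present the maps as those of culture-expanded progenitors, since chromatin and RNA may change in the dish. For regulatory activity within the embryo itself, pilot a single-cell assay on fresh material.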